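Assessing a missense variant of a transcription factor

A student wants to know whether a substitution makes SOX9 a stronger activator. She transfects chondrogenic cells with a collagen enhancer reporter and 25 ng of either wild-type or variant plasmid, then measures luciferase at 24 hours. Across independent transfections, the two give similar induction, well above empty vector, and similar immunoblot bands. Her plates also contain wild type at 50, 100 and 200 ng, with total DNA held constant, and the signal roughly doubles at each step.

Compare the two proteins directly, using the 24-hour readings at 25 ng. Divide each signal by the empty-vector signal from the same transfection, then divide variant induction by wild-type induction. Summarize that ratio across independent transfections with a confidence interval, and state the dose and time.

Similar readings can mislead when two overexpressed activators have both pushed a reporter to its maximum. The weaker protein then has time to catch up, and the comparison must be moved earlier, to around 9 hours, or to a lower plasmid dose. Here, however, additional wild-type plasmid keeps producing proportionally more light in the same cells at the same hour. The response at 25 ng has ample room to rise, so a substantially stronger variant would have given a higher signal. An earlier harvest is unnecessary.

The matching bands also argue against greater potency being offset by lower abundance. The student should report no detectable increase in activity on this reporter, with the interval showing how large a difference remains possible.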